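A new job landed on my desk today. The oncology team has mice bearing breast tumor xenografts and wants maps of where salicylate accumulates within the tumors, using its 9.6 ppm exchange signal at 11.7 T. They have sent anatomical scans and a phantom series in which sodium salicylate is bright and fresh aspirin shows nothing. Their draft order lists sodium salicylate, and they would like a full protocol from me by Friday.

I should add aspirin DL-lysine to that order. The phantom only tells me that intact aspirin lacks the phenolic proton. A mouse's blood and liver expose that proton within minutes, after which the better-delivered compound may win. In kidneys, the precursor can give a quicker rise and about triple the contrast. That figure is thinly supported and is not established for tumors, so I must compare the two directly.

First, I will assign mice with similar tumors to equimolar aspirin DL-lysine or sodium salicylate. I will make the aspirin salt fresh in sterile water at 300 mM, about 98 mg/mL. A 100 µL bolus carries roughly 240 mg/kg of aspirin, so tolerability needs checking. Diluting is costly, as I would expect to lose about half the tumor contrast at 200 mM.

Second, I will record a B0 map, unsaturated M0 images and baselines at ±9.6 ppm, with 3 seconds of 6 µT saturation and a 10-second repetition time.

Third, I will inject 100 µL intravenously and interleave the offsets for 60–70 minutes. With aspirin, I anticipate tumor contrast in the mid single digits of percent at an hour. A quick early look would tell me little.

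Fourth, I will turn each saturated signal Mz into ST = 1 − Mz(+9.6 ppm)/M0 and subtract the mean baseline ST.

Fifth, I will apply a moving average of about 20 images, narrowing it if it distorts the pilot upslope, and verify that muscle stays near baseline. Then I can select the agent with the stronger tumor curve.

If the team wants a mechanism, I will add T1 correction and a lysine-only group. Tissue mass spectrometry can check for 2,5-dihydroxybenzoate, which overlaps slightly from 8.5 ppm. I must also tell them that bright regions do not report cyclooxygenase activity, because most conversion probably happens outside the tumor.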